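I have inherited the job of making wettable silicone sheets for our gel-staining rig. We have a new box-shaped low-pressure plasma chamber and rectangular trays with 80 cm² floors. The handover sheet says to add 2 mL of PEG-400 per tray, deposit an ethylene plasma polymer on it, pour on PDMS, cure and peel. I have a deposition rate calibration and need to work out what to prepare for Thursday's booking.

Two millilitres over 80 cm² stands 250 μm deep, about ten times what I want. Although plasma only touches the surface, the skin has to carry silicone afterwards. Its wrinkles dip some 20–50 μm and probably need to rest on the floor. Beyond roughly 50 μm of liquid, I should expect a broken skin and a hydrophobic sheet, whatever the tray's shape.

I will activate each tray with Ar/O2 plasma, weigh it, flood it with 8 g of PEG and drain it under vacuum, facing downward at about 35°, for an hour. Reweighing gives the remaining mass m in grams, and depth in micrometres is 10,000 × m/(1.123 × 80). For 20–30 μm I need 0.18–0.27 g, remembering that PEG on the walls inflates the estimate. I will adjust the draining time accordingly and cast only on matte, closed skins.

The depth limit rests on little evidence, and our chamber is untested, so I will try a few depths and check contact angles across each rinsed sheet.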